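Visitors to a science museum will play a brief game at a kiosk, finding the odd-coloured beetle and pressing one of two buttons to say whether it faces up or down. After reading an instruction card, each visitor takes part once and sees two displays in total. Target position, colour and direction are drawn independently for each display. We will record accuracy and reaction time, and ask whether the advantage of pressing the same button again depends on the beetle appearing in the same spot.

The natural first choice is a two-by-two comparison of second-display reaction times, crossing button repetition with position repetition, and we will use it. In long trial sequences, this can exaggerate position specificity by missing benefits that reach other positions from two or more responses ago. Our visitors have made just one earlier response, so the comparison already covers their entire history in the task.

We will retain visitors who answered both displays correctly within preset time limits, and report exclusions by condition. We will regress second-display time on button repetition, position repetition, their interaction and colour repetition. Each visitor supplies one outcome, so ordinary regression with robust standard errors will serve.

We will report the switch-minus-repeat advantage at the same spot and at other spots, with 95% confidence intervals. The interaction will test whether the two differ. We will describe the advantage in this game as position-specific only if it is present at the same spot and the interval elsewhere excludes our preregistered smallest meaningful benefit.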